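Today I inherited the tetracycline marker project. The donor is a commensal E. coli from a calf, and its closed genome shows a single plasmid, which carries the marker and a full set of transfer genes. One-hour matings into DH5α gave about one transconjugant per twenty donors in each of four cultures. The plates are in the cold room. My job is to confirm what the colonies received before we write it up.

Do I need other recipients? They matter when transfer is around 10^-7 per donor or lower, because selection can then recover rare rearrangements, and different strains may yield different ones. Reports of that are mixed, so I would check it with parallel matings and re-mate the products from a common host.

But this donor has one plasmid, and it moves at 5%. That is ordinary conjugation, with no second plasmid to fuse with or borrow from. DH5α will do. I'll PCR a few colonies per mating and compare their plasmid digests with the donor's.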